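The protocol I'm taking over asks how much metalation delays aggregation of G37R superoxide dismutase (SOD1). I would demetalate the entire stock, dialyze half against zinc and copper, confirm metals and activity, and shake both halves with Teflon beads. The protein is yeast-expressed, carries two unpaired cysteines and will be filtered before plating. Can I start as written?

One arm gets an additional reactive step, and I only check that it did what I wanted. Steps like that can create new forms that look legitimate. I remember that amplifying DNA repair fragments can yield falsely shortened reads, probably by mispriming, which nonetheless align perfectly.

My false comfort would be full metal content and activity, since neither reveals cysteines permanently oxidized by added copper. Reconstituted SOD1 can refuse to aggregate where cell-metalated protein does, probably from that oxidation, and I'd put the whole delay down to binding.

I'll therefore save some original stock, measure its metals and run it as a third arm. I'll count thiols in each arm with maleimide-PEG, and demetalate some reconstituted protein again. If thiols are missing or aggregation doesn't return, I'll rest the comparison on original versus metal-free protein.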